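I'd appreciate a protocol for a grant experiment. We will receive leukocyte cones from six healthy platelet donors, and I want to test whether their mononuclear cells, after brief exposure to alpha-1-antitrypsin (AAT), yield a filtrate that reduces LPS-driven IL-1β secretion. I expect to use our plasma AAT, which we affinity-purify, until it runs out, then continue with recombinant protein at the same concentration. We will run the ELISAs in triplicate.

Please obtain native Zemaira for all six donors. Neither affinity-purified nor recombinant AAT yields detectably suppressive filtrate, and nor does Prolastin. With Zemaira you can expect secretion to fall by somewhere between a quarter and a little over half. Holding concentration constant does not make these materials equivalent, and your present plan risks missing the effect entirely.

1. Move the Zemaira into PBS by buffer exchange and note its lot. Keep it clear of oxidizing agents, as chemical oxidation destroys this activity.
2. Expose the cells to 4 mg/ml for 30 minutes in RPMI. Leave serum out, since the effect is not established in its presence.
3. In parallel, incubate cells with PBS alone, and AAT in medium with no cells.
4. Spin every supernatant through a 3 kDa filter. Whole AAT lowers IL-1β too and would confuse the answer.
5. Resuspend fresh mononuclear cells in the filtrates, add 1 µg/ml LPS, and collect the medium six hours later.
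6. Measure IL-1β and divide each triplicate mean by that donor's PBS mean. Don't be put off by unchanged TNF, IL-6, IL-8 or IL-1β mRNA, which is expected.

If you would like to keep your own protein, take it through these steps beside Zemaira for the first several donors, with a separate no-cell tube. Count it as working only if it repeatedly lowers release by more than the triplicates vary.

In the grant, present the chemistry as a hypothesis. Zemaira has plentiful free thiols, and freeing of Cys232 during manufacture probably underlies its activity. An oxidation-sensitive fold or companion protein could also do so, and your comparison won't distinguish these. I wouldn't promise that reducing your protein will activate it.

Should a no-cell filtrate inhibit, sort out carryover before anything else. Should nothing inhibit, check the assay and the Zemaira lot. Otherwise, keep your protein if it passes, and commit to Zemaira if it doesn't.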